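How much can a label tell you about a cell? Immunologists use fluorescent sugars from group B Streptococcus to find B cells that recognise the bacterium's capsule. Other B cells light up too, probably because a separate class of receptor grips the sugars' sialic acid, and the count comes out high.

Cell biologists converting rat fat stromal cells into myelin-forming cells also overcount. Several accepted signs of success are present in the starting cells, and another appears after incomplete conversion. The mechanisms differ, but each test has been moved to a setting where unintended cells can pass it.

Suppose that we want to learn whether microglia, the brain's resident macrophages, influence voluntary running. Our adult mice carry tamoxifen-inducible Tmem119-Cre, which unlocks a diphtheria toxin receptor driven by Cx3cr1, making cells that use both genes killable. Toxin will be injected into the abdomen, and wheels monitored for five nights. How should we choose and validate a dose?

Two genes trusted within one organ are here selecting cells throughout an animal. Any unexamined population sharing them may die, and its functions will be credited to the target. Toxin sensitivity has replaced the stain, and a change in running could be wrongly awarded to microglia.

Where to look has to be learned from expression data: adult lung interstitial macrophages, which live between the air spaces, actively express both genes. With constitutive Cre, they disappear at roughly a tenth of the dose known to reduce microglia. For the inducible line, that is a suspicion to test.

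Screen both genes across the body to choose tissues, including lung. Titrate afresh, starting with 0, 50, 150 and 500 ng per mouse and toxin-treated littermates lacking the receptor. Collect brain and peripheral organs together on days 1, 3, 5 and 7, counting interstitial macrophages separately from the abundant alveolar ones.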